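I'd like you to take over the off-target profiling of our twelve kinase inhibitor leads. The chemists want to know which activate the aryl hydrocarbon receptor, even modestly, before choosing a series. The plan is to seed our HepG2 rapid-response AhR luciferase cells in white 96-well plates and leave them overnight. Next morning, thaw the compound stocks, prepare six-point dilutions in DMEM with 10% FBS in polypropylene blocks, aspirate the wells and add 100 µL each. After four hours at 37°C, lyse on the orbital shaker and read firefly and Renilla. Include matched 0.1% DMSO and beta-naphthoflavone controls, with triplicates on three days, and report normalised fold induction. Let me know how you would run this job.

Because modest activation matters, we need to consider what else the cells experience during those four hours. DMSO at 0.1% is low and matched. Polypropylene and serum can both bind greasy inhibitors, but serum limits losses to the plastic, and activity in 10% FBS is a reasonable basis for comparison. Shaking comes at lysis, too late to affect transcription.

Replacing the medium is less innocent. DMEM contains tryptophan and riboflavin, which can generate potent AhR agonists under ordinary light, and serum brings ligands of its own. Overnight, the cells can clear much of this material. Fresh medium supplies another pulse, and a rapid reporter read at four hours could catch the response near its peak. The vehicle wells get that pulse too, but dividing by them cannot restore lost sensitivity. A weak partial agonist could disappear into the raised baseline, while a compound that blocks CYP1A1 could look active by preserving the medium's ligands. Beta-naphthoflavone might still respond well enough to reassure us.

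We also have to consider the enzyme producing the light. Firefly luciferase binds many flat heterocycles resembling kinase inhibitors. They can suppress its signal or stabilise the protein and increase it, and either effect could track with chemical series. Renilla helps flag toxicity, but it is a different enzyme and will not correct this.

A constitutive firefly control can identify such compounds, but the medium affects every well, so it comes first. Can we count on day-old medium being quiet? The cells may have cleared some ligands, yet the precursors and serum remain, and what is left could vary with cell density and handling. Once we set the vehicle to one, we would never notice. PBS removes those sources altogether, and four hours is short enough to go without nutrients, provided the cells stay attached. It also removes serum binding, so the ranking should be reported as applying to that fluid.

I would make the exposure in PBS: rinse gently, add 100 µL of each dilution in warm PBS at 0.1% DMSO, and inspect attachment before lysis. To verify the baseline each day, include vehicle wells with 10 µM of the AhR antagonist CH-223191, which should barely lower the signal. The second change is to run the same dilutions on cells constitutively expressing the same firefly variant before the chemists choose a series.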